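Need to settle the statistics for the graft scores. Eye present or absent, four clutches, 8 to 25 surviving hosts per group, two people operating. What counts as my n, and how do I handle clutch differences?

Each host is one observation, provided it received its own graft, but your biological replication is four clutches. Report both, and plot each clutch's proportions.

I'd use an exact Cochran-Mantel-Haenszel test stratified by clutch, reporting the common odds ratio and 95% confidence interval. This compares treatments within clutches and copes with small, unequal groups. For several treatments, use logistic regression with treatment, clutch and operator as fixed effects, since four clutches estimate a random effect poorly. Use Firth's correction if all-or-none outcomes break the fit.

If both people operated within clutches, stratify by operator too. If each did different treatments, no test can separate operator from treatment. Report deaths per group as well, because unequal survival can bias the scores.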